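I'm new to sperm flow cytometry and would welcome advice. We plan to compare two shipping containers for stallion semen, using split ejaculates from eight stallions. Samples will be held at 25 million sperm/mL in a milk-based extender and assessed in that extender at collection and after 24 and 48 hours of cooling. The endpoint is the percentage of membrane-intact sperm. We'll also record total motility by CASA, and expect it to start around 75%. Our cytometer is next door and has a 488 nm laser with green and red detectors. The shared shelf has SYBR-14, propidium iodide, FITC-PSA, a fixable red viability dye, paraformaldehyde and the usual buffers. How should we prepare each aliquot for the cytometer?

Your samples will contain sperm along with a great many milk particles. Casein micelles are mostly far smaller than a sperm head, but protein aggregates and any fat droplets can overlap with sperm in light scatter and may rival them in number.

That matters if you use only propidium iodide or the fixable red dye, because an intact sperm and a milk particle can both look negative. With one particle per sperm in your gate, a true 60% intact would read as 80%. Dilution would leave that ratio unchanged, while washing could damage or selectively lose cells.

SYBR-14 gets around this by staining DNA. Paired with propidium iodide, it makes intact sperm bright green and damaged sperm red, while milk particles should stay dim. Both suit your laser. Milk could soak up some dye, but a twenty-fivefold dilution should make that minor. FITC-PSA reports on acrosomes, which you aren't asking about, and fixation would alter membranes to protect against a delay of only minutes.

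I would gently mix each sample and add 20 µL to 480 µL of HEPES-buffered saline at room temperature, giving one million sperm/mL. Add SYBR-14 to 100 nM and incubate in the dark for ten minutes at 37 °C, then add propidium iodide to 12 µM for five more. Run it promptly, unwashed and unfixed, staggering tubes to keep their timing equal. Collect 10,000 sperm events, exclude particles negative for both dyes, and report green-only sperm as a percentage of all stained sperm, counting double positives as damaged. Before the study, set compensation and gates using single-stained fresh and freeze-killed sperm, and run stained extender alone to confirm that it falls outside those gates. I would expect starting values near or somewhat above your 75% motility, since immotile sperm can still have intact membranes, and I am confident this standard preparation suits your container comparison.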